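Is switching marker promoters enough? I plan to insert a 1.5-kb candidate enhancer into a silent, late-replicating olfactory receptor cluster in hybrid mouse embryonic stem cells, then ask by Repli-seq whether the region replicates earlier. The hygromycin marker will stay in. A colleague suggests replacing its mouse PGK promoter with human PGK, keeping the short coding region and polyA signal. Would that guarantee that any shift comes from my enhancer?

No, although you should make the swap. A short mouse PGK cassette can advance a silent, late domain by itself, and your enhancer would get the credit. Just upstream of Ptn in a hybrid mouse stem cell line, mouse PGK advances timing while the same cassette with human PGK causes no detectable shift. Short human PGK cassettes rarely cause an advance elsewhere in these cells, but your locus or transcription unit could change the ranking.

Keep the transcript short and terminated, because human PGK also advances timing when it drives the 96-kb Ptn gene. A 2.0-kb hygromycin-TK unit with a polyA signal supports selection in 350 µg/mL hygromycin, despite lower marker expression.

Then make two independent clones carrying only that cassette on one allele at your site. Compare them with parental cells by early/late Repli-seq, using log2(early/late) in 50-kb windows and correcting for natural differences between homologs. If they show no shift at the resolution you need, use them as your baseline. If they shift beyond replicate variation, try excising the marker and retest before crediting the enhancer.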